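A gene editor would naturally assume that exporting Cas13 to the cytoplasm lets it attack messenger RNA there. Yet its guide RNAs, when made from the customary U6 promoter, remain mostly nuclear, so a good guide can look useless. Whenever a molecule is made in one compartment and needed in another, poor transport can pass for poor activity.

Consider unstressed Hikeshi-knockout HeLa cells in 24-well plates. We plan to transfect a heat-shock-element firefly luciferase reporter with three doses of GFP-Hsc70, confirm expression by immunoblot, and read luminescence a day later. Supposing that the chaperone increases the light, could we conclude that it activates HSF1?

The blot establishes production, but this protein must also travel, and cannot act on a target it never meets. Hsc70 faces the guide's journey in reverse: HSF1 is mostly nuclear, and Hikeshi, the chaperone's import carrier, is missing. Repression will therefore be underestimated.

There is also a complication that Cas13 would not predict. In these cells, untargeted Hsc70 raises the signal, possibly by prolonging the life of luciferase, one of its cytoplasmic clients. More light thus cannot establish activation.

Overexpression does not replace the carrier. Give Hsc70 a classical nuclear localization signal, which bypasses Hikeshi, and titrate it beside untargeted and export-tagged versions, imaging each. At every dose, divide the signal by that of the same luciferase expressed constitutively in parallel wells. Conclude repression only when both the light and endogenous transcripts, such as HSPA1A and DNAJB1, fall.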